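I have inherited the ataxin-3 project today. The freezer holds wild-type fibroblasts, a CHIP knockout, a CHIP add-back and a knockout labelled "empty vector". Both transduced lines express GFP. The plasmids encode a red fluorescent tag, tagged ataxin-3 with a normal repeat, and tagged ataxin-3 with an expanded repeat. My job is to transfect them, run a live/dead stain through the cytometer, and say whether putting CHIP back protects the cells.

My instinct is to divide expanded by normal, but that assumes the normal protein is equally harmless everywhere. CHIP helps dispose of misfolded proteins, so without it, overexpression alone might be lethal. If both forms killed the knockout equally, I would get a ratio of one, just as I would in an add-back where neither killed anything. I would miss a complete rescue.

Could I use the tag instead? I have to test that first. The "empty" line has been transduced and already makes GFP, so it might succumb to a tag that its parent tolerates. The evidence for this is slight and doesn't distinguish GFP load from other effects of transduction, so I need my own measurement.

What I need most, then, is a baseline with no plasmid in it.

First, I'll plate all four lines for reagent only, tag, normal repeat and expanded repeat. Comparing the two knockouts will expose any vector effect.

Second, I'll measure viable fractions, V, including a 48-hour reading. I'll gate on red cells where there is a plasmid, drop that gate where there isn't, and make sure common gates tell the same story.

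Third, I'll look at the raw reagent-only numbers in case the lipid hurts one line more. Then I'll compute V(construct) / V(reagent) within each line for all three plasmids.

Fourth, I'll pick the denominator. The tag qualifies if it stays near one everywhere. Failing that, I'll keep reagent only and plot the controls beside the expanded protein.

Finally, I'll write V(expanded) / V(reagent) as [V(expanded) / V(tag)] × [V(tag) / V(reagent)] to see where the lines differ. If CHIP improves the second term, that points to protection from expression stress generally. To blame the repeat itself, I still need expanded to be worse than normal.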